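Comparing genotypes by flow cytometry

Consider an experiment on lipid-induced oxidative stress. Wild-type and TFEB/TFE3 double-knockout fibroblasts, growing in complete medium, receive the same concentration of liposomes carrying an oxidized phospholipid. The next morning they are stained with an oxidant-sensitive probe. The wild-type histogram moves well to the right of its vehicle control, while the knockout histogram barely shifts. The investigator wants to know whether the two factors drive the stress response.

A cell that receives little lipid will also show little stress. Even when fed, these knockouts can accumulate less dextran and gain no detectable cholesterol from liposomes. Findings differ among laboratories, so begin by measuring uptake in your own lines.

Run several doses and times with matched vehicle, extending the knockout doses upward. Wash the cells and quantify the phospholipid by mass spectrometry, including early samples, before differences in degradation matter. Load is treated content minus vehicle content, each per milligram of protein. Confirm lysosomal arrival with labeled cargo, and run a short dextran pulse alongside.

Next, choose concentrations that give both lines the same load at several levels, holding duration constant and checking vehicle toxicity. Repeat the cytometry, retaining an equal-dose comparison and remeasuring load in sister wells. Within the overlapping range, fit:

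response = genotype + load + genotype × load

A common curve suggests that delivery explains the quiet knockout, whereas separate curves support a role after uptake. If the loads never overlap, that role remains unresolved.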